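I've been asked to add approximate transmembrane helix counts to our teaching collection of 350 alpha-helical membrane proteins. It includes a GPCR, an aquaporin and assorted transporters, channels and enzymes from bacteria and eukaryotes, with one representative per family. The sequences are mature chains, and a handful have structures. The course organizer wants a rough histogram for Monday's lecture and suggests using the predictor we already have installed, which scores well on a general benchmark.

With one representative per family, this collection resembles a nonredundant benchmark. I would distrust the published score if I had hundreds of relatives, because a single weakness could then recur throughout, even with profiles and a familiar fold. That would call for comparing predictors locally and using curated counts or a consensus. Here no family can multiply an error, so the score is a reasonable guide. I'll run the installed tool and label the histogram as predicted. Since performance varies between labs, I'll also glance at the entries with structures.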